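What does a discarded fly stock share with an ignored molecular motor?

Geneticists make fly mutants by excising a mobile DNA element, then look for a shortened PCR product. Yet a line with a normal-sized product can lack the protein, possibly through a small, distant lesion. Antibody staining finds what sizing rejects.

Biophysicists time rotary motors by watching attached beads, often keeping only clear circles. Many real rotors trace blobs, and omitting them can lower the estimated speed.

Both screens demand a sign that some true cases lack.

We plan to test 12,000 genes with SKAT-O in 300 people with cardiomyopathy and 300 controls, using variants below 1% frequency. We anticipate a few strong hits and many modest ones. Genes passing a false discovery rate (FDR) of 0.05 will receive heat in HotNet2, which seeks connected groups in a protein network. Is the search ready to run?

Here too, one requirement eliminates candidates before a second kind of evidence is heard, so the losses fall on inconspicuous positives.

| Entry rule | True case lost |
|---|---|
| Shortened product | Mutant with a normal band |
| Clear circle | Rotor tracing a blob |
| FDR < 0.05 | Modestly associated causal gene |

Expect an incomplete module, or none, since HotNet2 may not run with fewer than 20 genes.

The remedies differ, however. You can stain every fly line, but HotNet2 needs a short list. It filters the genes supplied without rescuing cold ones, and supplying 50 or 100 can make most reported genes false. Cutting at a bend in the local FDR curve is unstable. Revise the plan to keep network genes with FDR < 0.5. If fewer than 20 qualify, as is usual, take the top 20 regardless of significance. Give these a heat of −log p and the rest zero.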